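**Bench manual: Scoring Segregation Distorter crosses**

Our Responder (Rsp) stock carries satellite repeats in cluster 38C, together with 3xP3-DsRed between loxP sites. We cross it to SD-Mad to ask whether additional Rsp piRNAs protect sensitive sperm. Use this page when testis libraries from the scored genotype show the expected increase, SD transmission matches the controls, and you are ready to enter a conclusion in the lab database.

1. Leave the conclusion open. The DsRed promoter may hide protection despite high Rsp read counts.
2. Cross to Cre, keep nonfluorescent flies, remove Cre, and confirm by PCR that only the marker was lost. This allele provides the real test.
3. Repeat the drive crosses with parental, marked, and excised chromosomes in matched backgrounds, because evidence for masking is sparse.
4. Seek agreement by increasing native Rsp output. Kipferl mutants may lack a testis increase, so use them as support only after replicated small RNA sequencing demonstrates one in the scored genotype.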